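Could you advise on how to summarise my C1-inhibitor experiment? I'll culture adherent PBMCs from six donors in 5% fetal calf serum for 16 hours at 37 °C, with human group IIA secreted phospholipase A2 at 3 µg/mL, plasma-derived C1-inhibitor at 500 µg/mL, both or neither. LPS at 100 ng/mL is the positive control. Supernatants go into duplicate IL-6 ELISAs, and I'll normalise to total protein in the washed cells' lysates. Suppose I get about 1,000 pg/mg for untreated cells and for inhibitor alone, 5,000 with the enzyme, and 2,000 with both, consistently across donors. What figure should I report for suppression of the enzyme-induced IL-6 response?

Let's put the four values on the board. Untreated cells give 1,000 pg/mg and enzyme-treated cells give 5,000, so the induced response is 4,000. With inhibitor present, the baseline is still 1,000 and the enzyme raises it to 2,000, leaving an induced response of 1,000. Comparing 2,000 directly with 5,000 would give a 60% fall, but that includes basal IL-6 that the enzyme did not induce.

We should check the denominator, since 500 µg/mL is a lot of added protein. If enough reached the lysates, it would lower IL-6 per milligram artificially, although it would have to raise measured protein 2.5-fold to explain the whole fall. The cells are washed, and inhibitor alone leaves the normalised baseline unchanged. That argues against substantial carryover, and also against general toxicity or interference with the ELISA.

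We might also ask whether the inhibitor acts on the enzyme itself. C1-inhibitor can bind LPS, so any endotoxin in the enzyme preparation could contribute to both stimulation and suppression. Nothing given points to contamination, and the question bears on mechanism without changing the measured reduction. We would want an endotoxin check before claiming a specific interaction between the two proteins.

We should report 75% suppression of the enzyme-induced IL-6 response, calculated as 100 × [1 − (2,000 − 1,000)/(5,000 − 1,000)]. Calculate it for each donor using that donor's own baselines, then give the mean and confidence interval alongside the four group values. State that it applies to 500 µg/mL C1-inhibitor against 3 µg/mL enzyme over 16 hours.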